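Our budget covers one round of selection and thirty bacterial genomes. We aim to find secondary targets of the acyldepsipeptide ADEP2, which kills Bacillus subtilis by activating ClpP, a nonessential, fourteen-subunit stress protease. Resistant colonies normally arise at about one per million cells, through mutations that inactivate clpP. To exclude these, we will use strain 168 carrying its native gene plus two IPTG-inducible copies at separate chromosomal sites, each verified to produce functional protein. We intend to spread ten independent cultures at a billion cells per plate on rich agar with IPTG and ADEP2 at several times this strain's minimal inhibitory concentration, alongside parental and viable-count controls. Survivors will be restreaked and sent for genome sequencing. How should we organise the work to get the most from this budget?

Three functional copies make ordinary loss of ClpP very unlikely, since three independent events at about one in a million each are far beyond the ten billion cells plated. Losing induction could silence both added copies at once, but the native gene would still need to fail. That double event should also be rare.

The copies are not independent at the protein level, however, because their products assemble into the same fourteen-subunit barrel. A missense mutation in one copy could yield a subunit that assembles but prevents activation of its neighbours. With equal expression and random mixing, only two thirds to the fourteenth power, about 0.3%, of barrels would be entirely normal. One mutation could therefore confer resistance despite two intact genes. If just one in a hundred of the usual mutations acted this way, there would be roughly ten or more such colonies per plate, enough to consume all thirty genomes. They would restreak perfectly well, and verifying each copy's function does not exclude them.

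A real secondary target could meanwhile stay hidden. A cell with that target protected would still be killed by activated ClpP. Moreover, if clpP mutants grow at the selecting concentration, no other target is sufficient to stop growth there. Survivors with normal clpP are thus more likely to affect drug exposure, ClpP levels or downstream killing. Repeated sequencing of siblings is a smaller concern, since ten independent cultures allow picks to be spread.

The present design is unlikely to reveal a second target, and carries a substantial risk of rediscovering clpP. Move the selection to a clpP deletion strain, which removes both mixed barrels and the dominant killing route. First measure whether soluble concentrations of ADEP2 inhibit that strain, and keep the budget unspent if they do not, which is quite possible. If they do, select above its own inhibitory concentration and sequence the parent plus survivors drawn evenly from the ten cultures, looking for genes hit independently.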